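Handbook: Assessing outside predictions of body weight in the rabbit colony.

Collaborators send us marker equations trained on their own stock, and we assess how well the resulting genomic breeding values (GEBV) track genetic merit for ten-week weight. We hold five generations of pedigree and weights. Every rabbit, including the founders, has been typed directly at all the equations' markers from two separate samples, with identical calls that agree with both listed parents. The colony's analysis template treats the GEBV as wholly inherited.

A GEBV needs its own residual when miscalled markers, imputation or wrong parentage introduce variation that the pedigree cannot explain. Our calls are direct, duplicated and consistent with parentage throughout, so those sources are absent. Use the template as it stands.

1. Confirm that no colony records contributed to training, because shared records would flatter the equation.

2. Build the relationship matrix A from all five generations and include every valid weight. Relatives supply much of the information about genetic covariance.

3. Model the GEBV as mean + animal. Fix its residual variance at a tiny positive value and leave out the residual covariance. A correctly measured sum of marker effects is additive, and the tiny value simply keeps the software's matrices invertible.

4. Model weight as fixed effects + animal + residual, with sex, batch and parity among the fixed effects. Estimate this residual variance, since feeding, health and weighing all affect the record.

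5. Add maternal genetic and maternal permanent environmental effects to weight where the data can separate them. The doe's influence persists after weaning and could otherwise be credited to the kit's own genes.

6. Fit the two traits together by REML, using G ⊗ A with G unstructured. With maternal genetics included, G is 3 × 3 and contains direct–maternal and GEBV–maternal covariances. Begin from single-trait variances and small covariances to help convergence, and keep G positive definite.

7. Compute accuracy as cov(a,g)/√[var(a) × var(g)], taking a and g as the direct additive effects on weight and GEBV. This measures agreement with genetic merit, whereas a raw correlation with weight is diluted by environmental variation.

8. Record the accuracy with its standard error, and state that GEBV heritability was fixed at essentially one. A small colony can give a wide interval even with excellent genotypes, so avoid choosing between equations on slight differences.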